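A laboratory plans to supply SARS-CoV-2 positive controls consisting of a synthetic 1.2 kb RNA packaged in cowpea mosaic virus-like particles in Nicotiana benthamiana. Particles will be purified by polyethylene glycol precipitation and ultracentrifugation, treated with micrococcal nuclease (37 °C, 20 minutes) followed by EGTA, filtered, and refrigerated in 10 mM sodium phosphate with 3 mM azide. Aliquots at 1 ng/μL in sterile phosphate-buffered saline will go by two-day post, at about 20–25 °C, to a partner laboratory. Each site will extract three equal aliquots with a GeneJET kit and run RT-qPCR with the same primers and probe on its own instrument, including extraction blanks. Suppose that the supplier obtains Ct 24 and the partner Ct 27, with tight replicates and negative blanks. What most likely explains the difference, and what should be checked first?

Three cycles would mean roughly eightfold less template if both values came from one calibrated system. Here they come from different instruments, and Ct depends on threshold and baseline settings, optics, master mix, reverse transcription efficiency, and elution and template volumes. Together these can readily produce an offset of this size. Tight replicates show precision within each site, and negative blanks argue against contamination, but neither makes the scales comparable.

Could the RNA have decayed in the post? Nearly 90% would have to disappear in two days from inside a robust capsid, in sterile buffer at room temperature, which is unlikely. Residual micrococcal nuclease needs calcium, which has been chelated, and the packaged RNA has already survived that enzyme at 37 °C.

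The most likely explanation is a systematic measurement difference between the laboratories. First compare analysis settings, reagents and volumes, and run a dilution series of the same quantified RNA on both instruments so that the aliquots can be compared in copies.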